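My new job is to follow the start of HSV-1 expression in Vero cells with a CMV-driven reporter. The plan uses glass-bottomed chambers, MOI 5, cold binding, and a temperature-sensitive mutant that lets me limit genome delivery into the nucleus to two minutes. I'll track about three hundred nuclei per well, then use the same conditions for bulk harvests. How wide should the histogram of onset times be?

The two minutes describe a gate, and my measurement is taken well beyond it. In any chain of events, the final scatter includes a contribution from every link. Making one link precise achieves little if a later one is erratic.

After my gate, the genome still has to become active and be transcribed, and much of the variability probably lies in those nuclear events. The argument alone gives no width, but in this system the middle half of onsets still covers around three quarters of an hour at MOI 20, only modestly better than with ordinary cold binding, and my lower dose is unlikely to be tighter. If I assumed two-minute precision in the harvests, I'd read a mixture of early and late cells as a slow rise in each one.

So synchronized nuclear entry won't buy synchronized expression, and I'll propose using the ordinary reporter virus at a higher dose, keeping the 39°C that the mutant's gate would have required anyway. Holding at 39°C instead of 37°C narrows onset most, while the median stays near 160 minutes. MOI 20 adds a tighter leading edge, even though coverage is already almost complete at 5. I'll bind for an hour at 4°C, wash cold, add one volume of ice-cold medium and immediately four at 42°C, then maintain 39°C. Before any harvests, I'll check that a native gene tightens too, as heat also acts on the CMV promoter.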